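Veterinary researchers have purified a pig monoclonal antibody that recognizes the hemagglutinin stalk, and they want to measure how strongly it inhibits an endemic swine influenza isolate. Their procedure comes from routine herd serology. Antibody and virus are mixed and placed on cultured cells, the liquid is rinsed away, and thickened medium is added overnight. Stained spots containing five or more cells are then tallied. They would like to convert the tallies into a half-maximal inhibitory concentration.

Each spot has passed two hurdles, infection of a first cell and expansion to five. As a simple model, suppose antibody at concentration c lets a fraction 1/(1 + c/E) pass the first and 1/(1 + c/S) pass the second, where E and S are the concentrations that halve each step.

With antibody always present, the fraction of spots remaining is 1/[(1 + c/E)(1 + c/S)]. Rinsing removes the second factor, so the serology procedure yields E. Adding antibody only afterward yields S. When S is much smaller than E, as it can be for stalk antibodies, the full curve crosses one half close to S. Premixing then adds little, while rinsing overstates the required concentration severalfold or more.

The researchers should therefore repeat the titration with each dilution at full strength in the thickened medium, retain the five-cell rule, and fit 100 × (1 − treated spots / control spots) against log concentration.

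This pattern is not established for pig antibodies or swine strains. They should compare all three schedules in triplicate, extending the rinsed series to about 100 times the continuous-exposure EC50, and abandon premixing only if late addition matches continuous exposure.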